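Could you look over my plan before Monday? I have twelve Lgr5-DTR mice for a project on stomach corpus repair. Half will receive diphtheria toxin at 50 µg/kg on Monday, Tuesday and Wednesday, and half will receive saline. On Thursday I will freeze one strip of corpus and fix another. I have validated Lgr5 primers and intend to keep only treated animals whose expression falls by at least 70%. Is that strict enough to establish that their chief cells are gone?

Keep Thursday's harvest, but base inclusion on chief cell counts. Your rule could reject every successfully ablated mouse. On this schedule, Lgr5 mRNA can remain at saline levels with hardly any chief cells left, apparently because surviving gland and isthmus cells upregulate it. In situ hybridization detects those survivors too.

1. Stain the fixed strips for gastric intrinsic factor (GIF), with GSII lectin and Ki67.
2. Count GIF+ cells in vertically cut glands from matched corpus regions. Tally GIF+GSII+ cells separately, as they may be transitional or regenerating.
3. Calculate each animal's depletion as 1 − (GIF+ cells per gland ÷ saline mean).
4. Accept near-complete basal loss, provided controls retain their chief cells. There is no validated cutoff, so start at 80–90% and refine it in a pilot.
5. Confirm histologically that the cells are missing, and look for increased Ki67 nearby. In the frozen strips, expect lower Gif and higher Rspo3.

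Evidence for this Lgr5 behavior is limited and varies between labs, so check it by plotting your own qPCR values against the counts.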